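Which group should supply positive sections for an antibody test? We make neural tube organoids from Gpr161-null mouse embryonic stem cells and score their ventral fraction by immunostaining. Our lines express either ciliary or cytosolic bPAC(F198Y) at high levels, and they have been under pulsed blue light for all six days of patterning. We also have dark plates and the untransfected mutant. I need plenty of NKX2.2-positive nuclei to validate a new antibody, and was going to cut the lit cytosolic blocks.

Cut the untransfected mutant, and regard the lit cytosolic blocks as cAMP-treated. In human forebrain organoids lacking GPR161, prolonged cAMP elevation suppresses ventral fates whether the source is ciliary bPAC, cytosolic bPAC or forskolin. Your high expression and six days of light could do the same, making a good antibody look bad. Whether this carries over to mouse neural tube organoids is uncertain. To check, compare lit and dark cytosolic siblings using an established NKX2.2 antibody, and use those blocks only if the ventral cells persist.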